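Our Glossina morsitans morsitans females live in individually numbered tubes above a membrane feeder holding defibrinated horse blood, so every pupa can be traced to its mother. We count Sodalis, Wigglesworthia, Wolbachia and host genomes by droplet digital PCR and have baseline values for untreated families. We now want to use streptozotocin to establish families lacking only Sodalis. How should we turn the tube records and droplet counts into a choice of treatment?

Start with what produces a founder. A mother must survive and deposit a larva, which must reach adulthood without Sodalis. For N starting mothers:

Expected founders = N × Σ(s × f × e × c).

The sum runs over gonotrophic cycles. Here s is the fraction of mothers surviving, f is larvae per survivor, e is the fraction emerging, and c is the fraction of emerged offspring that are cleared.

Droplet counts estimate c. It is tempting to let Wigglesworthia counts stand in for f, since reproduction requires that symbiont. However, streptozotocin at 2.5–20 µg/ml of blood atrophies the ovaries while Wigglesworthia density remains normal. After cycle one, f becomes zero, so the yield cannot exceed N however good the PCR looks. Continuous feeding at 0.5 µg/ml preserves the later terms and still gives cleared offspring. The procedure follows from this.

1. Supply 0.5 µg/ml in every meal from emergence, about every 48 hours. Mate females on day three or four and keep dosing.
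2. Calculate f from the tube records for treated and untreated mothers through at least cycle two, since cycle one cannot reveal the failure. If deposition ceases, dissect ovaries and measure Wigglesworthia to help separate toxicity from symbiont loss.
3. Save every pupa by mother and cycle, because c is still unknown.
4. Estimate c in offspring with a single-copy Sodalis target, such as exochitinase, and microaerophilic culture. Include untreated positive controls.
5. Divide Wigglesworthia and Wolbachia genome copies separately by host genome copies, and compare with untreated flies of equal age.
6. Intercross cleared offspring without drug, confirm clearance in their progeny, and retest fortnightly.

These doses rest on evidence from one colony, and the exact toxicity threshold is unknown. Use your own measured terms to choose N.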